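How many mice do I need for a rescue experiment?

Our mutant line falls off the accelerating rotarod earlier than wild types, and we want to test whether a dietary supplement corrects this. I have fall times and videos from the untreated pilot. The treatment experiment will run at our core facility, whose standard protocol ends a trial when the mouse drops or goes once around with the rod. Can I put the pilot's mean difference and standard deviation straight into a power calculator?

Best answer: Rescore the pilot first, because the core's endpoint could erase your phenotype. For each trial, record time to the first passive rotation (or trial end if none), total time and rotation count. Subtract the first time from the second, then compare genotypes on both phases.

If the gap arises before rotation, it is consistent with impaired coordination. If it arises afterward, with mutants riding fewer turns, it suggests trouble holding on, which the core would never measure. Power the experiment on the affected phase, and have the core record all three measures, timing through rotations.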